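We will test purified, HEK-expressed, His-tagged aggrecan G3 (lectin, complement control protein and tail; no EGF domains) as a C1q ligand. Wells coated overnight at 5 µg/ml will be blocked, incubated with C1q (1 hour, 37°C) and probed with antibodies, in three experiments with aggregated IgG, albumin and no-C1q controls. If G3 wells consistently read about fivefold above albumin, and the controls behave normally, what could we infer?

A reproducible fivefold signal over albumin would indicate that C1q binds immobilised aggrecan G3. Low readings without C1q would exclude direct recognition of the coating by the detection antibodies, albumin would establish the background sticking of C1q, and aggregated IgG would confirm that the C1q and detection system work.

The construct lacks the EGF domains, which raises the question of whether it exposes a surface that is covered in natural aggrecan. For that to make the result a truncation artefact, those domains would have to be a constant part of the natural protein. However, aggrecan's EGF domains are alternatively spliced, and human aggrecan commonly lacks both. The lectin, complement control protein and tail arrangement therefore corresponds to a natural form of G3. In addition, proteolysis releases G3-containing fragments during cartilage turnover, so the region also occurs apart from the full proteoglycan. Even if EGF domains reduced binding in other splice variants, binding by this form would remain relevant.

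The straightforward reading therefore holds. We will conclude that this G3 variant is a C1q ligand under the assay conditions, and that the EGF domains are not required for the interaction. We will report the signal relative to albumin and aggregated IgG, with its variation across the three experiments. The fivefold figure describes assay signal, while affinity and complement activation are separate questions for subsequent titration and C4b deposition assays.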